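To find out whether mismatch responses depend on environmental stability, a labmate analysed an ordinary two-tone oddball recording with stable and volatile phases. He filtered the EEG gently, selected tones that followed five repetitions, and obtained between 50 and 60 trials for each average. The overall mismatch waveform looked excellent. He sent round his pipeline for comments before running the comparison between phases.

Lower the requirement from five repetitions to two before testing. Define deviants as changes after two or more identical tones, and standards as third tones within runs, in both phases. Expect roughly twice as many trials. Your excellent waveform offers little reassurance, since a difference between mismatches is smaller, has double the error, and suffers from the drift that gentle filtering leaves. Your present counts therefore risk a false negative. Two is not a proven optimum, so retain five as a secondary analysis and compare the estimates and their uncertainty.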